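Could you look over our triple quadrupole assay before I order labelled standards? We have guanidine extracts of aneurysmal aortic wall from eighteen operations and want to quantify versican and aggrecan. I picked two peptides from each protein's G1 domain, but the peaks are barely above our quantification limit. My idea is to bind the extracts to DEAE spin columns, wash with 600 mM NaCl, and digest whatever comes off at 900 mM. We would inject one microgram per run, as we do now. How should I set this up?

Your G1 peaks come from a mixture of large molecules bearing glycosaminoglycans and cleaved N-terminal fragments, such as versikine, that lack them. Those chains are what hold a molecule on DEAE at high salt, so your wash would remove the fragments. In aneurysmal wall, expect your G1 peaks to get smaller, whichever instrument reads them.

At equal loading and comparable response, eluate signal divided by extract signal is roughly f/p, where f is the recovery of molecules containing your peptide and p is total protein recovery. Proteoglycans overall gain only about threefold, and G1 losses can outweigh that.

Plan to measure total extractable G1 in unfractionated extract, and run this pilot before ordering:

1. Dialyse a few extracts into buffer with 150 mM NaCl at pH 7.5, and save some of each.
2. Elute in increasing salt steps, keeping the flow-through, an early pool (roughly 250–600 mM) and a late pool (650–900 mM). Confirm the boundaries by absorbance at 280 nm and dimethylmethylene blue assay.
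3. Deglycosylate and trypsinise everything identically.
4. Add G3 transitions and calculate log2(late/extract) for each domain. If you can also run untargeted acquisitions, sum intensities in 50-residue bins along the domain map, expecting gaps where the chains attach. Compare matched donors by repeated-measures ANOVA with Bonferroni correction.
5. Immunoblot the pools. Versikine in the extract and early pool, with large versican, biglycan and decorin late, shows that the columns worked.

For chain-bearing forms, try G3 alongside G1 in the late pool. G3 tends to rise there, but it includes C-terminal fragments. Report the domains separately, because a combined value can hide their opposite movements. The evidence is limited and gives no fold loss for your particular peptides, so let the pilot decide your order.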